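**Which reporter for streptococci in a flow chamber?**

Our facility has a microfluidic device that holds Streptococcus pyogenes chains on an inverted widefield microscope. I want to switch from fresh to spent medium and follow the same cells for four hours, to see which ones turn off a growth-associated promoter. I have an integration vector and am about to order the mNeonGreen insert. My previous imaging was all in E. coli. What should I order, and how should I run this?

**Best answer:** Order it with an ssrA degradation tag ending in LDD. Your E. coli experience will suggest ASV, but single-copy mNeonGreen-ASV is almost invisible by widefield in S. pyogenes. LDD, often used as a non-degradable control, is only slightly dimmer than untagged protein and has a half-life near three hours. Untagged protein takes roughly half a day to halve. Don't choose from decay rates alone, since they underpredict ASV's brightness penalty for unknown reasons.

1. Encode codon-optimized mNeonGreen, the full S. pyogenes ssrA tag with its last three residues changed to LDD, and a stop codon.
2. Integrate untagged and promoterless controls at the same site, because position affects expression.
3. Use low-autofluorescence, RPMI-based defined medium. Begin with a 100× objective and about 300 ms exposures. Growing cells must clearly exceed the promoterless control in your device before you continue.
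4. If your strain is susceptible, block translation in exponential phase with 100 µg/mL spectinomycin, alongside a water control. Subtract background, then calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Repeated imaging also bleaches cells, so compare with fields exposed only at the beginning and end.
5. Image during growth, at arrest and hourly afterward. If synthesis stops completely and the decay rate holds, expect to lose about a fifth by one hour, half by three and 60% by four. Cells will dim without going dark.
6. Repeat the translation block at arrest. Compare treated and untreated single-cell distributions before concluding that bright cells are still expressing, since they may just degrade the reporter slowly.

The evidence is limited to one strain, promoter and fluorophore, with brightness judged qualitatively and decay measured in bulk under antibiotic. Rates in spent medium may differ, so trust your own calibration. LDD also cannot separate cells that shut down minutes apart.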